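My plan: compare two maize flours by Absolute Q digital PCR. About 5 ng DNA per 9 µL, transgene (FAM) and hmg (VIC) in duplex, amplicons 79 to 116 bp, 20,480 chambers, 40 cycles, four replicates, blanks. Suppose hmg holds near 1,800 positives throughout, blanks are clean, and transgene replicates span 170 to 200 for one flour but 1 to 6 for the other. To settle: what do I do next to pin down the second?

Let's turn the counts into molecules first. With 1,800 of 20,480 chambers positive, we have about 1,880 hmg copies, which fits 5 ng of maize DNA. The first flour is therefore near 10% transgene per hmg. If the second averages three or four positives, it is near 0.2%, and a spread of 1 to 6 is ordinary Poisson sampling.

Now imagine that 0.2% proves wrong despite steady hmg and clean blanks. Could hmg have suppressed the transgene reaction? Competition for reagents happens within a chamber, and only about 9% of transgene molecules share one with hmg. Even losing all of those would barely touch a fiftyfold difference. Primer or probe interference is also unlikely to explain it, since the same duplex detects the transgene readily in the first flour.

Could those few positives have come from something else? Water blanks never pass through extraction and contain no maize DNA, so they miss both carryover from the richer flour and background that depends on genomic DNA. One or two stray positives per array would matter here. Nothing points to that, and a specific probe with separate handling makes it unlikely, but we can check by extracting non-transgenic flour alongside the next batch.

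So the second flour most likely contains a real trace, and we need to count more molecules. Let's load about 50 ng per reaction, concentrating the extract if necessary, and run the negative flour at the same input. We expect about 60% of chambers to be hmg-positive, still comfortably quantifiable, and roughly 35 transgene positives per array. Pooling four arrays gives around 140, for a 95% counting interval of roughly ±17% of the estimate. We confirm that Poisson-corrected hmg rises tenfold and the FAM cluster stays distinct, then report the pooled copy ratio, probably near 0.2%.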